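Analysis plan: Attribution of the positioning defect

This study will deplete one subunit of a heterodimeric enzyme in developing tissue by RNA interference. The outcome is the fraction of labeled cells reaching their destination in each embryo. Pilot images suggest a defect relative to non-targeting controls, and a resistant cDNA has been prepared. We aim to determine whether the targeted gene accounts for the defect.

Conventionally, the target is restored alone and failure is called off-target, but an added subunit can also fail because available partner is insufficient. Our primary comparison will therefore be knockdown plus both subunits against knockdown plus empty vector. We will also estimate recovery with each subunit alone, and every group's remaining gap from control.

Recovery confined to the pair will support a specific, partner-dependent effect. Failure of the target alone will not establish off-target activity. Because precedent is sparse, we will test partner dependence directly by comparing paired and target-only rescue.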